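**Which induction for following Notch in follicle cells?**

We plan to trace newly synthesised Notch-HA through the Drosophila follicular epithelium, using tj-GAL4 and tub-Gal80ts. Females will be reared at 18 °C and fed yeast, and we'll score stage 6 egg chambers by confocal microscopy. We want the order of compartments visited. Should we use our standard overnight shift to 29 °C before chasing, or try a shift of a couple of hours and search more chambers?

**Best answer**

The attraction of overnight is the belief that anything much shorter gives nothing. But that belief comes from experience with strong, widespread staining. Being slow to reach that level doesn't mean that every cell is slow to start, and an early sample can hold a few clearly labelled cells instead of a uniform haze.

If your follicle cells behave that way, overnight induction will spread Notch along its whole route before the chase begins. You'd get handsome pictures with little information about order.

Pilot the short shift. In wing discs with hh-GAL4, two hours is sufficient to see tagged Notch in solitary cells, where it still occupies perinuclear endoplasmic reticulum. The likely, but unproven, reason is that cells escape Gal80ts at different times. Your driver and tissue differ, so this is a lead to test.

Give two hours at 29 °C and fix immediately, alongside unshifted controls. Image the whole depth of the epithelium at high magnification, with Calnexin to identify the puncta. Extend the pulse if nothing shows, and trim it if positive cells adjoin. Once you have separate cells, chase at 18 °C, trying 1, 2 and 4 hours, with Golgin84, Rab5 and Rab7 as landmarks.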